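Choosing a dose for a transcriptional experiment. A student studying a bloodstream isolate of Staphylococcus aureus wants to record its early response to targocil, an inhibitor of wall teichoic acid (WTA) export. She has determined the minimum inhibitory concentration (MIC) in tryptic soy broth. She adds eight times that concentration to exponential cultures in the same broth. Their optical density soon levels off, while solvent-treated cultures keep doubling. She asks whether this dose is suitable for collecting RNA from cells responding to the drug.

The usual approach is to dose at a multiple of the MIC and take growth inhibition as evidence of activity. Its flaw is that broth potency need not carry over to other conditions. In human serum, where S. aureus does not multiply, there is no growth to inhibit, and targocil can leave D-alanylated WTA elevated even at 128 µg/ml. Work in that setting calls for comparison with the first-step inhibitors tarocin A1 and tunicamycin, together with direct measurement of the polymer.

This student's cells, however, are dividing in the very medium in which she measured the MIC. The treated cultures stop while the controls continue, so she can see that the drug is active. The usual reading is correct, and she needs no additional inhibitors or WTA extractions to choose her dose.

She should proceed at eight times the MIC, keeping the solvent concentration and starting density equal across flasks. She should harvest treated and control cells at the same early time, stabilise the RNA immediately, and compare independent biological replicates.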